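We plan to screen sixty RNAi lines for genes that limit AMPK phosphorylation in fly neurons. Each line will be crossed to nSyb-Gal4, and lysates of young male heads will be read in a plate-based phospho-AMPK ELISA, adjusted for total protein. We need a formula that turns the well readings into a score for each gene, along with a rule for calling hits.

Score every line against a background-matched non-targeting hairpin driven by nSyb-Gal4 on the same plate. The reason follows from what contributes to a reading.

Let B be the driver-only level, H the fold change from expressing a construct, and G the fold change from losing the target. As a simple model, a knockdown reads B × H × G. Dividing by driver-only flies leaves H × G, which measures the gene only if H equals one.

On tubulin-normalized westerns of these heads, H is roughly two to three, even for a hairpin without a fly target. A similar rise in your assay would make most of the library look like hits. Its size by ELISA is not established, so include driver-only wells to check it.

The non-targeting hairpin reads B × H. Therefore:

Score = knockdown signal ÷ non-targeting signal ≈ G.

The cancellation is approximate because lines differ. Gauge that spread with two or three driven hairpins against unrelated genes, remembering that these may have real effects. Leave scores within the spread unresolved, and advance only lines that repeatedly score clearly above it.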